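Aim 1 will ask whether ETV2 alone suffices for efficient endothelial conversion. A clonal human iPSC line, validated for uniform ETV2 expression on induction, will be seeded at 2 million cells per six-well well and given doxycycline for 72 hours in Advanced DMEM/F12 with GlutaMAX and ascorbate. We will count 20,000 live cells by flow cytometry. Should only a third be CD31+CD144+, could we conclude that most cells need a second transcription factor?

Most reviewers will ask about patchy transgene silencing, but the line's uniform expression answers that. My concern is that the aim treats an enriched culture medium as a neutral background. Whenever a driver is tested in surroundings with biological activity of their own, a limit imposed by the surroundings can be mistaken for a weakness of the driver.

The driver here is ETV2, and the proposed medium is itself enough to hold purity near 30%. It contains insulin, which reduces purity, though that cannot be the full explanation, since mTeSR also contains insulin and allows about 80%. You would underestimate ETV2 and begin searching for an unnecessary partner.

Please test sufficiency in plain DMEM/F12, for which the Advanced version is no substitute. Keep the seeding density, check that the monolayer is nearly confluent after a day, and rinse off the maintenance medium. Give 1 µg/mL doxycycline without insulin, serum or growth factors, renewing it daily for three days. Although you will recover fewer cells than you plate, over 95% should carry both markers with no second factor.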